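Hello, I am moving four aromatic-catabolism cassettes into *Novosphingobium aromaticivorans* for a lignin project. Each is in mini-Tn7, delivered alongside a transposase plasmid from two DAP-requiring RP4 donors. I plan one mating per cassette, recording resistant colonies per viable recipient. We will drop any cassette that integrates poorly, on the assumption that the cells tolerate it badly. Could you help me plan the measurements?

A single poor mating could make you discard a perfectly good cassette. Triparental Tn7 yields in this species can vary a hundredfold or more, so low counts need not reflect the cargo.

Add a DAP-requiring pEVS104 helper strain to every mating. It improves recovery despite the donors' own RP4, although nobody knows why.

Wash cultures and adjust to OD600 3. Combine 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL helper. Pellet at 4,000 × g and mate for four hours at 30°C on antibiotic-free DAP agar. Resuspend in 1 mL, then plate dilutions and the concentrated remainder on selective medium without DAP. Count recipients without antibiotic or DAP, and divide resistant CFU by recipient CFU.

Run several matings per cassette alongside an empty transposon. The evidence is thin, so include a no-helper comparison. Pre-expressing tnsABCD from a curable plasmid helps in *Rhodobacter*, but is untested here.

Confirm junctions by PCR, and judge tolerance by comparing integrant growth with the parent's.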